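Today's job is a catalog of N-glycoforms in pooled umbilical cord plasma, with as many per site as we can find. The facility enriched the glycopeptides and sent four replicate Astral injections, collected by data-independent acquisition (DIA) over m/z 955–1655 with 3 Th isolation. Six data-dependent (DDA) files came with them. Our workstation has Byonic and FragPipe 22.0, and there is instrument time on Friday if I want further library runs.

I should put the DIA spectra straight into Byonic and have it compute precursor mass and charge from MS1. With isolation this narrow, few spectra are mixed. My settings will be two precursors per scan, 10 ppm for precursors, 20 ppm for fragments and a 1% false discovery rate per run. I will keep matches that recur across injections.

Friday's slot would not complete a library. FragPipe 22.0's default glyco-N-DIA export discards every glycan lacking a UniMod identifier, however often it is identified and however large my search list is. I would expect that route to reach about half the depth. The other FragPipe options are weaker still: DIA-Umpire yields around a quarter of a direct search, and passing DIA to MSFragger as DDA barely works.

Those expectations rest on one plasma pool and unequal engine settings, so I will check the overlap with our DDA identifications. Byonic's error control applies to peptides, which leaves the glycans for me to verify. For key hits I will read the Y ions and isotope envelope, remembering that two fucoses sit just 1.02 Da from one sialic acid.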